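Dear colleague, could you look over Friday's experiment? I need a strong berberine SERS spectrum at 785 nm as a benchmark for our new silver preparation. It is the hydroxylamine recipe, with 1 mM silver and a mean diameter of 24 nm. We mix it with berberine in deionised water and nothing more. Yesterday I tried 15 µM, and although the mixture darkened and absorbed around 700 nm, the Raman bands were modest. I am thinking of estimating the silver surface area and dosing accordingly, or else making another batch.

Keep the batch, because you have probably used too much berberine. It sets the aggregation state as well as supplying the spectrum. Your dose lies on the 10-100 µM plateau, severalfold below the narrow maximum near 1 µM. Don't go as low as 0.1 µM for the benchmark, since the bands disappear there.

Here is my plan for Friday.

1. Mix 100 µL of 20 µM berberine into 1.9 mL of unused colloid and acquire straight away. This is the change that matters most.
2. Bracket it with 0.5, 2 and 5 µM, and remake 15 µM, keeping the timing identical. The optimum is only roughly established, so check yours.
3. Compare the strength of the 700 nm extinction band across these mixtures. Yesterday's absorption only showed that some aggregates had formed.
4. Confirm the best dose using replicate areas at 1242-1308 cm⁻¹, ignoring differences within 5-10%. Check that other normalised bands follow suit.

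Skip the surface-area estimate, which could give anything from about 0.2 to 5 µM. Benchmark future batches at the same dose you settle on.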